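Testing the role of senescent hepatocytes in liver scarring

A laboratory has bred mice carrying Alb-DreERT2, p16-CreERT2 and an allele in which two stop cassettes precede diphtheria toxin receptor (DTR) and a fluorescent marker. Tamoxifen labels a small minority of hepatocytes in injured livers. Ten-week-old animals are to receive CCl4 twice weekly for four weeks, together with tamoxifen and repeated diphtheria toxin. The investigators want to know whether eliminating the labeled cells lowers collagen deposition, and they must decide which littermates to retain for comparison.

Control selection begins with what each driver does alone. Alb-DreERT2 removes its stop throughout the hepatocyte population, leaving a single cassette to silence DTR. Slight read-through could allow weeks of toxin to produce fibrosis without Cre. The intuitive control, p16-CreERT2 with DTR, matches the knock-in but escapes this injury. It can therefore make beneficial ablation seem weak or neutral ablation seem harmful.

1. **Rank the risks.** For each driver, approximate off-target killing as population size × fraction recombined × probability of lethal leak. When leak is unmeasured, put the largest population first.
2. **Retain the broad-driver control.** A complete design includes each driver alone with DTR, plus both drivers without DTR. When only one is affordable, choose Alb-DreERT2/DTR littermates and disclose the unmatched p16 knock-in and Cre activity.
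3. **Treat all groups alike.** Every animal receives the same tamoxifen, toxin and CCl4. Without tamoxifen the first stop remains, and without toxin the sensitive cells survive, so either omission conceals the artifact.
4. **Run a pilot without CCl4.** Put tamoxifen-treated Alb-DreERT2/DTR mice through the entire schedule with and without toxin, and assess serum ALT, cell death and collagen. Lack of fluorescence does not establish lack of receptor.
5. **Set the duration.** Adopt the shortest course giving depletion with little background damage. Validate again before exceeding four weeks, and replace the system if background approaches the anticipated effect.
6. **Score each zone and the whole section.** CCl4 chiefly injures pericentral zone 3. Fibrosis in zones 1 and 2 confined to carriers of both Alb-DreERT2 and DTR suggests an artifact.

Expect any such damage to be mild over four weeks, so a real benefit may still be visible. The supporting evidence is sparse and qualitative, and read-through remains a hypothesis, which makes the pilot a sensible precaution. Brief dosing, similarly sized driver populations or a demonstrably tight construct may change which control deserves priority.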